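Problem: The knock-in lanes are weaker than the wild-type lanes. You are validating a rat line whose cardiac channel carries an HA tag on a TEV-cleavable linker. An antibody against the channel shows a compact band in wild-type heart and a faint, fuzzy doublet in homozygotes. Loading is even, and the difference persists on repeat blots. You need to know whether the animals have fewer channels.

Band intensity arises from both the amount of protein and how efficiently that form is detected. A small tag can smear the band and reproducibly lower its signal while abundance stays normal.

To separate these effects, split unheated, SDS-free lysates of each genotype into TEV-treated and mock-treated portions, avoiding cysteine-alkylating inhibitors. Confirm complete tag removal, denature, and blot everything together with an antibody against the retained channel. Judge abundance by the cleaved knock-in to wild-type ratio. A gap that closes came from detection, whereas one that remains suggests fewer channels.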